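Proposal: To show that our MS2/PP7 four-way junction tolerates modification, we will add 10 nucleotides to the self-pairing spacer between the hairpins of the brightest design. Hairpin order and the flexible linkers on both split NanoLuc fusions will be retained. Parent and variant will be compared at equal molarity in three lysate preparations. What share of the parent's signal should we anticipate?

Review: The added material forms a helix between components that work only in contact. Such an insertion reorients its neighbours, and preserves their arrangement only when it comes close to a whole number of turns.

Ten base pairs would nearly do that. Your ten nucleotides make just five, rotating one hairpin by about 165 degrees. Anticipate very little signal, possibly background, which would make the scaffold look less tolerant than it is.

In this junction the effective half turn comes at about 8 added nucleotides and the full turn at about 18. The first abolishes luminescence in spite of flexible linkers, while the second only lowers it, probably because facing matters more than separation. Make an 18-nucleotide addition your main variant, verify its predicted pairing, and include a series from 0 to 22 to locate the actual minimum and recovery.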